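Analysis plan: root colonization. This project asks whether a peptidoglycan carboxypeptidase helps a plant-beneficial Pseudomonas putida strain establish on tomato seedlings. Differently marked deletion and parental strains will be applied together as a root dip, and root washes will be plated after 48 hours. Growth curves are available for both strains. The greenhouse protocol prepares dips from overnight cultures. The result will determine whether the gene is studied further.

The primary comparison will be between dips made from stationary cultures and dips made from exponential cultures. An envelope mutant can regain normal form after growth ceases, so the greenhouse protocol alone could make an important gene appear unnecessary. Support for this concern is limited to narrow evidence from gut colonization, and the comparison will test whether it extends to roots.

Each strain's growth curve will set its harvest times. We will record length, width and branching in the dip cultures, equalize doses by viable count, and handle all dips identically.

Each seedling's competitive index (CI) will be its mutant/parent ratio divided by the plated ratio of the dip it received. We will estimate D = mean log10(CI), exponential, minus mean log10(CI), stationary, with a confidence interval. The fold effect of starting phase is 10^D. Parallel broth competitions will identify costs unrelated to the plant.

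Every CI will be labeled by phase. A difference will be reported as a phase-dependent defect. We will conclude that the gene contributes little at 48 hours only if both CIs are close to one.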